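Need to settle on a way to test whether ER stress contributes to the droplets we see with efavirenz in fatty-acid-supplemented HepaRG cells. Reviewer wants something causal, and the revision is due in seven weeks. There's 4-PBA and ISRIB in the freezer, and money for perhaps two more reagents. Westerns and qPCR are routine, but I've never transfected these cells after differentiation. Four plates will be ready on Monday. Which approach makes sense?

Go with pharmacological rescue, since optimizing transfection could eat most of your seven weeks. Buy the IRE1 inhibitor 4µ8C to complement ISRIB, and TUDCA as a second chaperone, because 4-PBA also affects lipid metabolism and histone acetylation.

- Use plate one to confirm tolerated doses and check whether XBP1 splicing, ATF4 and CHOP rise before the droplets, sampling at 4, 8 and 24 hours. Include tunicamycin or thapsigargin if you can borrow some.
- If your supplement contains palmitate, titrate it on that plate too, since a heavy load may mask chaperone rescue. Try 0, 50, 100 and 200 µM with oleate fixed, and carry forward both your original load and the lowest where efavirenz clearly adds lipid over fatty acids alone.
- On the other three, pretreat for an hour with 200 nM ISRIB, 25 µM 4µ8C, 2 mM 4-PBA or 500 µM TUDCA, then maintain each with and without efavirenz. Match fatty acids and DMSO within each comparison.
- Measure droplet area per cell in the hepatocyte islands, with viability and stress markers in parallel wells. Judge rescue against the lipid efavirenz adds.

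Start more cells now, because independent differentiations take about four weeks.

Rescue by both chaperones and one branch inhibitor, with the corresponding markers suppressed, would support a causal contribution at that load. If markers fall but droplets persist even with little or no palmitate, report that, soften the claim and discuss efavirenz's known mitochondrial toxicity, noting that ATF6 was not tested directly. I would only attempt siRNA if the reviewer explicitly requires genetics, in which case pilot RNAiMAX in spare wells next week.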